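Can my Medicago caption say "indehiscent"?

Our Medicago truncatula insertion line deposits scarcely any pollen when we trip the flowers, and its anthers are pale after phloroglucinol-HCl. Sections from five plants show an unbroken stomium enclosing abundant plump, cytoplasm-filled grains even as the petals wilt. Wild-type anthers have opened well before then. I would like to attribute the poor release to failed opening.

Best answer: Most people would simply call this failed dehiscence, and here they would be right. That reading is risky when it rests on weak staining alone, since pale anthers can open normally and shed little because their pollen aborted. Your sections show plenty of filled grains still enclosed long after release was due, which removes that concern.

Go ahead with "Mutant anthers are indehiscent and retain pollen." Show the sections beside wild type, mark the intact stomium, and describe the paler staining as suggesting altered lignin content or composition.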